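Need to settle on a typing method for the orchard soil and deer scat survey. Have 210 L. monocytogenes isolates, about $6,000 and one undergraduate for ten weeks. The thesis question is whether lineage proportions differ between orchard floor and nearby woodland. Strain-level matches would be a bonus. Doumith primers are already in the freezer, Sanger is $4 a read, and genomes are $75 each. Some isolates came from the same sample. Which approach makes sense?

I'd run the Doumith multiplex on everything, assign lineage by Sanger sequencing sigB, and spend the remainder on selected genomes. Doumith alone can leave lineage III and IV isolates unresolved or put them in lineage I or II serogroups, which could bias a comparison involving soil and wildlife. For example, some lineage III strains carry the IIb marker, ORF2819, and would be counted as lineage I.

Allow about $1,000 for PCR and cleanup, $1,680 for sigB in both directions on all 210, and $2,400 for 32 genomes, leaving roughly $900 for repeats. Genomes for everything ($15,750) and bidirectional seven-gene MLST ($11,760) are out of reach.

Pilot a dozen isolates in week one, then finish PCR and sigB by week five, calling lineages from a tree with references from all four, even where the serogroup disagrees. Send genomes by week six, prioritizing ambiguous isolates and types shared between habitats, since identical sigB alleles don't establish a strain match.

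Count each lineage only once per sample, because sibling colonies aren't independent, and account for plot and soil versus scat in the analysis. With 50 positive samples per habitat, you can reliably detect only differences of about 25 to 30 percentage points.

Before ordering, count your independent samples. If keeping one isolate per serogroup per sample leaves about 65 or fewer, sequence all those genomes, which gives you both lineage and strain matches. You can then skip sigB, except to check that IIb siblings share a lineage before dropping them.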